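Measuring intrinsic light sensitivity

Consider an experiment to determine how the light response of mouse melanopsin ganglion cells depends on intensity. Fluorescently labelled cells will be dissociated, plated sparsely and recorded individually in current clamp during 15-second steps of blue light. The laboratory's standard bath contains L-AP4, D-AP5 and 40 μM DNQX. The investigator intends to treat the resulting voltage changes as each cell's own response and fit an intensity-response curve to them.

That interpretation is sound. Extra care with this bath is needed when ganglion cells remain wired into the retina. In flat-mounted mouse tissue, R-cells retain some OFF input despite the three blockers, and it appears as a lasting hyperpolarization that 1 μM ACET largely removes. Results on this point vary by laboratory, so those working in intact tissue should check voltage before and after adding ACET.

The cells in this experiment, however, have been dissociated. No pathway runs from rods or cones through bipolar cells to the recorded neuron, so there is no OFF transmission left to block. Neither ACET nor a comparison with and without it would help to identify the source of the response.

Proceed with the standard bath. Keep the cells in darkness before testing, record a stable baseline, and present steps from dim to bright, allowing the voltage to recover between them. Measure each depolarization from baseline, plot it against log intensity, and report the fitted curve as the cell's intrinsic light sensitivity.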